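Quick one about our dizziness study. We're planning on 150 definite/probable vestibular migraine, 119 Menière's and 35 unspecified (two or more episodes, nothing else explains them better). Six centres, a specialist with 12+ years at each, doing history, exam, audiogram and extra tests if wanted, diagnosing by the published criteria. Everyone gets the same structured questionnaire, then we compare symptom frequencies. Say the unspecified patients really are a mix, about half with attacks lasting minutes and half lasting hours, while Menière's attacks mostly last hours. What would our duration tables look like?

I'll follow an attack into the table. First the patient remembers it, perhaps counting the queasy aftermath and turning minutes into hours. That blurs the split, but erasing it would take most brief attacks being misreported, which seems unlikely.

Next the specialist assigns a group. Could migraine or Menière's cases leak into the unspecified one? A few early cases might, but each shifts it by only about three percentage points, and with experienced specialists using published criteria I wouldn't expect enough to reshape it. Those criteria do leave short attacks behind, since Menière's requires at least 20 minutes and vestibular migraine at least five. So part of the contrast is built in, which limits its value as independent evidence but leaves the counts valid.

Finally, the questionnaire answers become frequencies, which preserve a mixture that an average would hide.

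So I'd expect roughly 17 or 18 unspecified patients under minutes and the same under hours, with each 50% share uncertain by about 17 points. Menière's would pile up under hours, for illustration 95 of 119 if "mostly" means 80%. Migraine would probably range from minutes to days. The unspecified column would look broader than Menière's, with a clear excess of short attacks, though two distinct peaks would show only if the durations are well separated and your categories fine enough.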